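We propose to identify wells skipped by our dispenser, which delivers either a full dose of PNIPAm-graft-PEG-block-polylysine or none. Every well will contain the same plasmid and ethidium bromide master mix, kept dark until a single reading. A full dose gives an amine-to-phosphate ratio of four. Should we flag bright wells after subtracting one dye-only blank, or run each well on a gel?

Photobleaching is no concern with a plate kept dark and read once. More interesting is that the added material could affect the indicator itself, which misleads whenever the extra signal change is counted as the intended effect. These copolymers can quench ethidium by about a quarter without DNA, so percentage exclusion is overstated unless each polymer concentration has its own blank.

Your question, however, is only whether polymer arrived. A skipped well has none and stays bright. A dosed well darkens through exclusion, and any quenching darkens it further, so neither can be pushed into the wrong category. Use the plate reading with its single dye-only blank, flag the bright wells, and omit the gels.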